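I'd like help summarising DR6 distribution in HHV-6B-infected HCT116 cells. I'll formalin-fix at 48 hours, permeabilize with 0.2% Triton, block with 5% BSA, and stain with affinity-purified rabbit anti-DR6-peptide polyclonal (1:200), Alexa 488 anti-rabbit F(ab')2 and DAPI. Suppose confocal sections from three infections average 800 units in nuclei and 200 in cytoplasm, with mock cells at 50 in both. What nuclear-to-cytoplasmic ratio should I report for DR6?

Mock cells give you the background from autofluorescence and ordinary antibody sticking, but they would miss any binding that appears only after infection. With a herpesvirus, the candidate is a viral Fc receptor capturing the rabbit primary, which an F(ab')2 secondary would not prevent. That is a real problem with herpes simplex virus and cytomegalovirus. However, HHV-6B is not known to encode such a receptor, and HCT116 is an epithelial line that is not expected to carry the leukocyte Fc receptors. These receptors are also membrane proteins that give surface and cytoplasmic staining, whereas your signal is mainly inside the nucleus in confocal sections. Fc binding is therefore unlikely to affect your measurement appreciably.

Subtract the mock value from each compartment, leaving 750 units in nuclei and 150 in cytoplasm. Dividing the raw values would give 4 and understate the enrichment. Do the calculation separately for each infection so that you can show the spread across all three. Report a background-corrected nuclear-to-cytoplasmic ratio of mean DR6 intensity of about 5:1 at 48 hours.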